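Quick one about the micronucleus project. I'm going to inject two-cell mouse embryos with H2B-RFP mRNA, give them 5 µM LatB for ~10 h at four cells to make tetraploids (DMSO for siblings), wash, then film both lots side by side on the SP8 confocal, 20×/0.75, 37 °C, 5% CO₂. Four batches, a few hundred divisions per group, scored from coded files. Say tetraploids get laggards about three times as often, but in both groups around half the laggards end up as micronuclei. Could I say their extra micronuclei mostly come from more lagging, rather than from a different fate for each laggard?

Yes, you could. The rate at which laggards produce micronuclei is the lagging rate multiplied by the fraction that end up as micronuclei. You'd have tripled the first and left the second about the same. For illustration, 10 versus 30 laggards per hundred divisions would give about 5 versus 15 micronuclei, with no change in fate needed.

Your numbers should be enough for "mostly". A few hundred divisions would probably give a few dozen control laggards, so their conversion fraction would be uncertain by roughly 15 to 20 percentage points either way. That could hide a modest difference in fate, but nothing to rival a threefold change in lagging. Even going from half to every laggard would only double the yield.

I did wonder whether the laser might stress tetraploids more and inflate their errors. But both lots share the reporter, chamber and imaging sessions, and the light used for RFP is relatively gentle. Tetraploids would need to be far more sensitive to the same exposure for that to create a threefold gap, and nothing you describe suggests they are. Any errors that imaging added equally to both groups would shrink the ratio, so it doesn't change my reading.

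Show both measures for each of the four batches, and say that the extra micronuclei in tetraploids arise mainly from more frequent lagging, with about half of laggards forming micronuclei at either ploidy.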